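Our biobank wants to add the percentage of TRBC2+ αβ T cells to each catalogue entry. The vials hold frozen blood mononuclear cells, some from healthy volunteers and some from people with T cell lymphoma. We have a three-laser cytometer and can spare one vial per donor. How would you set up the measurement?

You'll be classifying cells by a signal whose absence has two meanings: the target is missing, or the probe barely shows it. Confusing them biases the count. A weak TRBC2 stain would make your entries too low, while calling every TRBC1-negative cell TRBC2+ would inflate them for tumours lacking both chains. TRBC1 alone can also produce misleading dim subsets in patients.

Stain for both chains, and choose the TRBC2 clone by its separation. SAM.2 can miss cells under indirect staining, even with counts normalised to single positives. JX1.1 and KFNM can separate clearly, but findings differ between labs, so try your choice on several healthy donors first.

Combine it with conjugated JOVI.1 for TRBC1, CD3, TCRγδ and a viability dye. Before thawing patient vials, require two distinct clusters and roughly 3% double negatives or fewer. Then catalogue TRBC2+ cells as a percentage of all live, single CD3+TCRγδ− cells.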